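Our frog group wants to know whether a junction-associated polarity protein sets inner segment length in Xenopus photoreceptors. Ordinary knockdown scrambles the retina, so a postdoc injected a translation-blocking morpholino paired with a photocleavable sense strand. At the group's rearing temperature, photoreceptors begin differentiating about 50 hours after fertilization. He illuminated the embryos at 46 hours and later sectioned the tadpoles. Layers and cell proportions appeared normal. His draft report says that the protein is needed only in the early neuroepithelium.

Most people would first do as he did and switch on the morpholino just before differentiation, to protect everything earlier. That choice favors a negative result. The morpholino has to be freed and bind its message, and the protein already present then has to decay. This can take nearly a day, so four hours may have removed very little. He should repeat the work as follows.

1. Calculate illumination time as event onset minus lead time. A starting lead of 22 hours gives 50 − 22 = 28 hours. This is the change that matters most. It falls within the period he hopes to spare, but residual protein will probably cover that period for a while.

2. Anneal morpholino and sense strand at about 1:1. Find a light exposure that reproduces the ordinary knockdown when given at the blastula stage. It may be longer than a published protocol suggests.

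3. Pilot illumination at 22, 28, 34 and 40 hours, and choose the latest time that yields a robust phenotype with intact layers. The starting lead rests on limited experience with zebrafish polarity genes, and frogs may differ.

4. Stain for the protein at 50 hours. Normal cells say little about its role if it is still there.

5. Raise injected, unilluminated siblings until fixation to detect leaky caging.

6. Count differentiated photoreceptors before interpreting shape, since knockdown can also reduce their number. Report counts with the apical fraction, which is the distance from the outer limiting membrane to the inner segment tip divided by the distance from the outer plexiform layer to that tip.

7. If every effective time damages layering, apply a direct inhibitor of the protein near 50 hours, provided one exists. Inhibition does not have to wait for turnover.

Until then, his report should describe the late role as unresolved.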